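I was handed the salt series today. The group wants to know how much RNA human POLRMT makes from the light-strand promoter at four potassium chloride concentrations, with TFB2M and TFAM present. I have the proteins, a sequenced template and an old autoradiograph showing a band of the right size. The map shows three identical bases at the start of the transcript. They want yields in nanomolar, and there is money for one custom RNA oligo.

An end-labeled primer will give me molar yields, so the real decision is which oligo to buy. My instinct is to span +2 to +4 and let the different base hold the register. But that trimer primes badly. It is also the dead end that the dinucleotide makes by taking the +4 nucleotide too soon, and the dinucleotide slips as well. Either purchase could depress my whole series.

So I will get the +1 to +3 trimer and put the label on its 5′ phosphate. Despite being a homopolymer, it is extended accurately and well.

The support for this is qualitative, so I should check it in our buffer. I want no ladder with just the repeated nucleotide, and a strong one-base addition with just the +4 nucleotide. Since one addition could still be a dead end, I also need full-length product with all four cold NTPs.

Then I will use saturating primer, stop each salt reaction while it is linear, and keep free primer on the gel. The run-off's share of lane counts, multiplied by total primer concentration, gives the concentration of primed transcript.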